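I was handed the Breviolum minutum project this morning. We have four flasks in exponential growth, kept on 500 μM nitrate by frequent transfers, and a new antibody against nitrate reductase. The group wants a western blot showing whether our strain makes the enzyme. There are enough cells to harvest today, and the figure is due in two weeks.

Harvesting today is tempting, but cells growing steadily on nitrate often contain too little nitrate reductase (NR) to detect. I could run a perfect blot on cells that are assimilating nitrate and see nothing. The protein accumulates when starved cells meet nitrate again, so I need to arrange that encounter.

I will save a replete sample from each flask and move the rest into nitrogen-free medium for four days. After taking a depleted baseline, I will split each culture among 500 μM nitrate, 500 μM ammonium and no nitrogen. They need about 150 μmol photons per square metre per second, since darkness weakens induction. I will harvest at three and six hours and process promptly, because the band can vanish within hours of nitrate removal. These timings rest on few strains, so my first run is a pilot.

I will include purified plant NR and divide the background-corrected 110 kDa signal by cytochrome f at 32 kDa. If the standard, loading control and induced lanes work, blank replete lanes probably just mean low abundance.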